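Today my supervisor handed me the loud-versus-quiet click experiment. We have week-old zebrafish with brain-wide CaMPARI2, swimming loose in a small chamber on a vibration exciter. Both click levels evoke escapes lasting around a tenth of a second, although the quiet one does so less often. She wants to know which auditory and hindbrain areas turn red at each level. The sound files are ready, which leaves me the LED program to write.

I will hold the light back until 750 ms after every click, then give 250 ms at 405 nm. The escape will be long finished, but CaMPARI2 converts best when illumination begins about 500-750 ms after the sound. Hurrying in at 250 ms would leave fainter, less repeatable labeling, which I can least afford with quiet clicks. Other labs have had mixed outcomes, so first I will compare 250, 500, 750 and 1,000 ms, with roughly ten fish each, and keep whichever enriches my preselected regions strongly and steadily.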